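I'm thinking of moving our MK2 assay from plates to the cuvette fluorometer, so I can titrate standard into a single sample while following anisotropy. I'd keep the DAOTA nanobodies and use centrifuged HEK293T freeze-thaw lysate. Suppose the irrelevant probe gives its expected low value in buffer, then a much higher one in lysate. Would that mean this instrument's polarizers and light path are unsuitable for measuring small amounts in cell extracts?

Before touching the polarizers, I should remake the lysate with a warm nuclease incubation ahead of the spin. This lysate keeps a high background with DAOTA probes after centrifugation, probably from soluble DNA and RNA, and pouring it into a cuvette won't change that. Realigning the instrument would leave the removable part in place.

I'll freeze-thaw 1.5 × 10^7 cells three times per 300 µL of PBS, pH 7.2, with 5 mM MgCl2, Triton X-100 and protease inhibitors. Then come 2 µL UltraNuclease per 10^7 cells, 1.5 hours at 37 °C, and 20 minutes at 20,000 × g and 4 °C. I expect a lower reading, though perhaps still above buffer.

I'll also spin and read an iced portion and one warmed without enzyme. A fall only with enzyme points to nucleic acids, while matching falls in the warm tubes point to the incubation. I'll check by blot that MK2 survives. Then I'll judge the fluorometer, and set its detection limit, using treated, target-free lysate at my working concentration.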